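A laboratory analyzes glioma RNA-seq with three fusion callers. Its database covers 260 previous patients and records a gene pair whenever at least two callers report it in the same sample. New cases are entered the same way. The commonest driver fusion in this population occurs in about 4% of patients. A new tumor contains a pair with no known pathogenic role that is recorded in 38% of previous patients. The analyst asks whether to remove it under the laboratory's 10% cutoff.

1. Every database entry already has two callers behind it. Why does that matter?

Answer: When any lone report counts, one noisy caller can make a real fusion seem common. Here, a caller acting alone adds nothing to the count.

2. What does the 38% therefore mean?

Answer: Callers agree on this pair far more often than any driver occurs in these patients, which points to a recurrent artifact or a normal transcript.

3. What should the analyst do?

Answer: The analyst should remove the pair under the usual cutoff, using the database as it stands.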